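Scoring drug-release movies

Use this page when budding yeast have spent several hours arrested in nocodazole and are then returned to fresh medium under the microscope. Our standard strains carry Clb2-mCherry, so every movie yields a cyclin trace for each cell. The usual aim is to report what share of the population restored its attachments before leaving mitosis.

1. Include Mad2-GFP and image from G1, taking about eleven planes 0.3 µm apart. This matters most, because falling Clb2 reveals only active APC/C. Be prepared for over half of complete degraders to slip through with Mad2 still localized, despite the wash.
2. Smooth the background-subtracted Clb2 mean across mother and bud, and mark where sustained decline begins. That is the moment to judge the checkpoint.
3. List arrested cells and partial degraders (less than half lost in 90 minutes) separately, since neither has completed exit.
4. Deconvolve, maximum-project and Laplacian-of-Gaussian filter the Mad2 images to bring out foci. Each cell's maximum is its index.
5. Put the cutoff at 1.1 times the highest G1 index, because G1 supplies the unlocalized baseline. Try neighbouring cutoffs to test robustness.
6. Call slippage if the index exceeds the cutoff at onset, and satisfaction if it is below. Mad2 is a proxy for attachment, so describe it that way.

If a movie lacks Mad2, report APC/C activation, adding that attachment is unknown and slippage may predominate.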